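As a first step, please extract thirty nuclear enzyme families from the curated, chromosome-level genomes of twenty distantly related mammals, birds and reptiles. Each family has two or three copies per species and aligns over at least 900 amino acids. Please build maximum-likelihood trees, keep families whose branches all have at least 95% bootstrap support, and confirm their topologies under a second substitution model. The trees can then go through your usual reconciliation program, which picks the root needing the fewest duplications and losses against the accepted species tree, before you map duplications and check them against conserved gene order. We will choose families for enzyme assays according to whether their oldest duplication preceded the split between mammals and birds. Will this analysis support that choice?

Can a root chosen for economy be trusted to date the oldest duplication? Suppose the duplication preceded the mammal–bird split and both copies survived. The unrooted tree then has two groups, each containing mammals, birds and reptiles. Rooting between them costs one duplication, whereas rooting inside either requires extra duplications and losses. If the copies arose separately in the two lineages, they group by lineage, and the cheapest root correctly makes them younger.

But what if the simplest history is only usually the true one? An ancient copy could have vanished from one lineage, letting a misplaced root hide its age. Here every species retains two or three copies, so such a loss would generally need a replacement duplication as well. That is possible but should be uncommon, and the replacement would usually sit in a different genomic neighbourhood, which the gene order check examines. Curated, chromosome-level genomes also make apparent losses from missing sequence unlikely.

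Do the copies evolve independently enough? Gene conversion can make old duplicates look young. Short converted tracts would be outweighed across 900 amino acids or produce conflicting signal that lowers support. Wholesale conversion could give a confidently wrong tree, but it would leave the genes in place, so matching duplicate loci in mammals and birds would expose the disagreement.

Could strongly supported branches still be wrong? A single misplaced branch can make reconciliation invent an old duplication followed by several losses, so small errors do matter. However, long alignments, widely separated species, high support throughout and agreement under a second model leave little room for that, and an invented duplication would lack corresponding conserved loci. Requiring support on roughly forty to sixty internal branches may discard many families, but that reduces the number of candidates without undermining those retained.

Yes, I am fairly confident that this analysis will support choosing families by whether their oldest duplication predates the split, and I would run it as described.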